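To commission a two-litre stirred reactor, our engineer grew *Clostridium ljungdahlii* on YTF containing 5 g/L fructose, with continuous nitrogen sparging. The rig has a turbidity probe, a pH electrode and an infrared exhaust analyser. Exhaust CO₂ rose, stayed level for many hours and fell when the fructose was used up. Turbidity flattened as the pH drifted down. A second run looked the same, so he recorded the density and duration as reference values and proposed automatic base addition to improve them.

A level exhaust signal at constant gas flow arises when cells keep fermenting but stop adding metabolic capacity. In YTF, *C. ljungdahlii* typically reaches that state because it has used up the iron from yeast extract and tryptone. It then works through the remaining sugar at a fixed pace, making acid but little biomass. This repeats faithfully in a reactor just as in a flask, and base cannot replace the missing metal.

The most useful next run therefore contains 20 µM extra iron(II), supplied as 5.6 mg/L of the sulfate heptahydrate. Anticipate a batch about half as long and around two-thirds denser. Those expectations come from sparse flask data, so he should establish his own dose.

He should first convert exhaust readings to CO₂ transfer rates and confirm by assay that fructose remains throughout the level stretch. A sugar-free run with washed inoculum will identify any early peak due to the complex ingredients. Doubling yeast extract and tryptone, individually and jointly, will delay the plateau if they supply what is lacking.

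Next, he should split one preculture among smaller vessels and add one candidate nutrient to each, following sugar and OD. Matching responses to different iron salts at the same metal concentration exclude a counter-ion effect. If no addition works, acidity and product inhibition become the next tests.

To set the dose, he should try 0, 5, 10 and 20 µM iron, integrate CO₂ up to each plateau's start and regress that amount on added iron. Runs that never plateau are only lower bounds. With intercept a and slope b, the medium contributes about a/b and needs a further (expected total CO₂ − a)/b, assuming two CO₂ per fructose.

Reference density and duration should come from a supplemented run whose rate rises until the sugar ends. Iron should then stay fixed, since it also shifts products from acetate towards ethanol.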